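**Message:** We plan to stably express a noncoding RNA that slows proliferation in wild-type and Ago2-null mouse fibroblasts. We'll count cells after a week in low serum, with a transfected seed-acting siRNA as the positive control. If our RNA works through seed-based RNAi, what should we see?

**Reply:** Your count reports an endpoint with just one path to it blocked, and traffic on another path can hide the blockage. Cargo still leaves the Golgi promptly without the sorting factor AP-1, for instance, because microtubule-dependent tubules drain it instead.

Your fibroblasts retain other Argonautes, so you might see no rescue and reject a correct hypothesis.

In human HCT116 cells, Ago2 loss can neutralise a transfected siRNA while expressed shRNAs stay active, probably through those proteins. Other labs' findings are mixed, and for fibroblasts this is only a suspicion. To check it, stably express two known seed-acting shRNAs and a scrambled control in both genotypes, on your RNA's vector and schedule. Only if Ago2 loss rescues those shRNAs should you expect it to rescue your RNA, or treat failure as evidence against RNAi.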